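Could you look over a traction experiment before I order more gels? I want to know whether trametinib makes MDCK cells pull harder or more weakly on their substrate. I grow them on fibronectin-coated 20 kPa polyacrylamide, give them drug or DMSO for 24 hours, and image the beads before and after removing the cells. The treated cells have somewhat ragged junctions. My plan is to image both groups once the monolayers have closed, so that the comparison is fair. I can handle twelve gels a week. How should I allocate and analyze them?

Give half of those gels to cultures at about 80% coverage. Control traction can fall nearly threefold between that stage and closure, while MEK-inhibited cells can stay at an intermediate level throughout. Trametinib would then lower traction in open sheets and raise it in closed ones, and your plan would reveal only the rise.

1. Set up four conditions: DMSO and trametinib, each at about 80% and fully closed. Run three gels of each together, in at least three independent experiments.
2. Beforehand, pilot seeding densities so that every condition reaches its target after the same culture time and 24-hour exposure. Seed more cells if trametinib slows growth. Include intermediate coverages to locate any control drop, and plan more repeats if the pilot is noisy.
3. Record coverage and cells per area for each field. Keep fields with small gaps out of the closed group.
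4. Using identical reconstruction settings, calculate T = sqrt(mean(tx² + ty²)) over the cell-covered area, where tx and ty are the traction components. Average by gel, then by experiment.
5. At each coverage, calculate E = ln(T_trametinib / T_DMSO). Estimate E_closed − E_80% with a confidence interval across experiments. This tests whether the drug's effect depends on coverage. Pooling the states could cancel opposite effects.
6. Plot absolute traction against coverage to see which group changes. Plot it against cell density too, since treated cells may be less crowded.

If DMSO cells fall while treated cells stay flat, report that treated cells lack the confluence-associated drop. First confirm that the flat response has a narrow interval and sits above measurement noise. A higher value at closure does not by itself show increased contractility.

Evidence for this reversal is limited and its mechanism is unproven, so let your four conditions decide whether it occurs on your gels. Cell pairs can tell you about forces across those ragged junctions, but they cannot replace the sheets.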